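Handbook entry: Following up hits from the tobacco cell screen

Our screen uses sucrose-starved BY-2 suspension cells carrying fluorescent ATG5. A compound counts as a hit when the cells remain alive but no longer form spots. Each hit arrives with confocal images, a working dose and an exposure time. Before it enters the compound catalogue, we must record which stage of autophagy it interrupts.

1. Enter only "no detectable puncta" at first. ATG5 dispersed over many tiny membranes looks like free protein, so images can suggest too early a stage.
2. Prepare fed, starved plus vehicle, and starved plus compound cultures. Copy the screening conditions so that blots and images are comparable.
3. Homogenize in cold sucrose buffer, omitting detergent to preserve membranes. Clear twice at 1,600 × g for 15 minutes, reserve some lysate, and spin at 137,000 × g for 20 minutes.
4. Blot lysate, supernatant and pellet for ATG12–ATG5 and ATG18. This is the decisive step, because it detects membrane association regardless of clustering. Check separation with membrane and soluble markers, then divide the treated pellet's target/membrane-marker ratio by the vehicle's.
5. Measure ATG8–PE on a 13% gel with 6 M urea, because lipidation can fail independently of recruitment.
6. Assign the stage. Pellet depletion with stable totals supports defective recruitment or retention. Persistence or accumulation suggests a block after binding, at or before lipidation if ATG8–PE falls. Keep the entry provisional, since pellets also contain aggregates and unrelated membranes.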